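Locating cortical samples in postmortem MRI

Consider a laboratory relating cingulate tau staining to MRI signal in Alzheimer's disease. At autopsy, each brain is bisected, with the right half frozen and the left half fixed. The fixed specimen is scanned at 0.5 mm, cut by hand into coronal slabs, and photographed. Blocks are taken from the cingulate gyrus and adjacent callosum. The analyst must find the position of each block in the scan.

When a whole brain is sliced, its hemispheres may shift relative to each other, placing the two sides of a cut at different MRI depths. That calls for separate hemisphere fits and a blend. Here, only one hemisphere was scanned and sliced, so no such step can arise. One gently curved surface per face is appropriate, even for medial blocks.

Mask the specimen in 3D and bring the grayscale photograph to MRI resolution. Use the summed distance between modality independent neighborhood descriptors as the cost. Search rigid poses across about 20 mm of depth and 30° around each axis, refine the best candidates, and fit an affine transformation. Next, estimate in-plane displacements at about 32 control points, interpolated with Gaussian radial basis functions. Finally, optimize all three components together. An isolated hemisphere still bends, so the bounds should admit depth changes of 6 to 7 mm.

Review gray-white contour overlays after each stage, examine the Jacobian for implausible stretching, and assess accuracy with independent landmarks. The block outlines can then be carried through this single mapping.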